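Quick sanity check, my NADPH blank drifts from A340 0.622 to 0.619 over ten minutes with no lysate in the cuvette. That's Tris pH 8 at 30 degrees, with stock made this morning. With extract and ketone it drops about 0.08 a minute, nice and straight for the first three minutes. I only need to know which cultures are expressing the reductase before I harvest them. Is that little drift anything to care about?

No, that drift is nothing to worry about. It comes to 0.0003 a minute, about 0.4% of your rate with extract, and is ordinary for slow NADPH breakdown or instrument drift. Subtracting it wouldn't change any decision, and your straight first three minutes are the right part to use.

The control that matters more is extract with NADPH but no ketone, since crude extracts oxidise some NADPH on their own. You can do it in the same cuvette by recording for a minute before adding the ketone. If you have an empty-vector or uninduced culture, run that once with ketone too, because host reductases accept some ketones.

Use roughly the same amount of cells for each extract, keep the NADPH stock on ice, and harvest the cultures whose ketone-dependent rate is several times the background.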